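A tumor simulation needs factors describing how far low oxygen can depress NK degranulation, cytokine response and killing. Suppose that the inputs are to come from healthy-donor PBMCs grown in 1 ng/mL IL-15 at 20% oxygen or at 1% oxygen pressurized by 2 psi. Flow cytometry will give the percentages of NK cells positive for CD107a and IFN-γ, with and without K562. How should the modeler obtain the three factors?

A stimulated well contains background plus a target-induced response. For a five-hour challenge at the culture's own oxygen level, therefore, define R = percentage positive with K562 − percentage positive without it. Each donor's factor on culture day t is then F(t) = R(hypoxia, t)/R(normoxia, t).

This factor changes with culture age. F(3) is below one for both markers, but F(7) is about one for CD107a and above one for IFN-γ. Day-7 inputs would thus tell the simulation that hypoxia spares degranulation and boosts cytokine responses. Suppression must be estimated at t = 3. Since a shrinking denominator also raises F, both R values should accompany it.

Killing cannot be derived from either factor, because hypoxic enriched NK cells kill poorly on day 7 even with normal CD107a. It requires its own ratio of background-corrected target deaths, obtainable by imaging enriched cells with targets at 2:1 for up to 48 hours at 20% oxygen.

Enter the two F(3) values as three-day effects, and take the killing factor from imaging enriched cells of the same culture age.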